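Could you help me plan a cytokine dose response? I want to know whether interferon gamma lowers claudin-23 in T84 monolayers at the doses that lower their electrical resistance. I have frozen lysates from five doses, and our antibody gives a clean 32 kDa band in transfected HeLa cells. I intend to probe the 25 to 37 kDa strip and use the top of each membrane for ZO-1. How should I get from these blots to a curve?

Native claudins can form assemblies that survive SDS, so T84 claudin-23 may run near 130 kDa, probably as an oligomer, despite your control's 32 kDa band. Your strip would miss it. Probe an uncut membrane spanning 15 to 250 kDa, and move ZO-1 to another blot. Evidence for that position is limited, so first run T84 cells carrying a non-silencing control beside two independent knockdowns, all equally differentiated. Whichever bands fall with both knockdowns are the ones to measure. Normalize them to total protein, divide by the untreated value, and plot against dose alongside resistance.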